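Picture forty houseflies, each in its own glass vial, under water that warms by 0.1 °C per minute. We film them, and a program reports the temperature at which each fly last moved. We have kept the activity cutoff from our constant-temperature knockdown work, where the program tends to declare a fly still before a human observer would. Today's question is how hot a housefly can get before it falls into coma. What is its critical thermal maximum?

Each number arises from the last signal above the cutoff, whatever produced it. Missed twitches make that moment early, but one bubble after coma makes it late. In steadily warming water, such false detections probably win, so our borrowed cutoff is likelier to overestimate the limit, despite running early under constant heat. Multiply the delay by the ramp rate: fifteen minutes would add 1.5 °C. Evidence for this direction is thin, so establish it for each assay type. Ramp dead flies to measure noise, score some live ones by eye, and calculate automated minus manual values.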